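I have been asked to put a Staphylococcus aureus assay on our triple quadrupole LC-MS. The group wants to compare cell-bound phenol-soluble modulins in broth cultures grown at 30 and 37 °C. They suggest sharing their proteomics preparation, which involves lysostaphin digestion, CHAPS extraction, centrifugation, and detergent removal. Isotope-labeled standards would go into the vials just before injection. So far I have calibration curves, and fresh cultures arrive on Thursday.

The mass spectrometer can only count what reaches the vial. Lysing before CHAPS extraction recovers less of these peptides than washing intact cells, and changing detectors cannot fix that. Standards added at the end will correct for ion suppression but miss any earlier loss.

So I need my own undigested pellets. I will vortex cells from 5 ml for 10 minutes with 300 µl of 6 M guanidine hydrochloride, spin for 5 minutes at about 20,000g, and add the labeled standards to the supernatant before desalting. I will call the result extractable surface peptide.

Adsorption to freed proteins or lipids might explain the lysis loss, but that is unproven, and I don't know its size in this strain. To check, I will divide one pellet into intact and lysed portions, each with and without a known unlabeled spike added before centrifugation. Recovery is (spiked result − unspiked result) / amount added. Extracting the debris again with guanidine may show where any missing peptide went. I won't report their cleared lysate as the whole cell-bound pool.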